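To measure how much of the protein LC3B has been attached to lipid, biochemists quantify a fast-running gel band. In purified reactions, a soluble intermediate can run there too, exaggerating the yield until the membranes are spun out and measured separately. Any signal defined only by position can have more than one contributor, including those in sequencing requests like this one.

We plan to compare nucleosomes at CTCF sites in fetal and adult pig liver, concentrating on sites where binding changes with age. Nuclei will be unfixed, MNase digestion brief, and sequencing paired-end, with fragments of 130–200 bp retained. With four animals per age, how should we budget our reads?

Your budget depends on which reads really represent nucleosomes. The window is your gel band, and bound CTCF may be its second occupant, because occupied sites in cultured cells can give 122–137 bp fragments. A binding difference could then look like a nucleosome difference in every replicate. Reports vary between labs, so your tissue needs checking.

We recommend a pilot at the age with stronger binding. Plot length against distance from the motif, and set the nucleosome minimum above any central cluster. Budget depth on that narrower class, provisionally 162–188 bp, excluding 138–161 bp and analysing 122–137 bp on its own. Keep digestion and windows consistent across animals. Central fragments can also come from fragile nucleosomes, so reserve tissue for H3 ChIP at two digestion strengths and CTCF ChIP at both ages.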